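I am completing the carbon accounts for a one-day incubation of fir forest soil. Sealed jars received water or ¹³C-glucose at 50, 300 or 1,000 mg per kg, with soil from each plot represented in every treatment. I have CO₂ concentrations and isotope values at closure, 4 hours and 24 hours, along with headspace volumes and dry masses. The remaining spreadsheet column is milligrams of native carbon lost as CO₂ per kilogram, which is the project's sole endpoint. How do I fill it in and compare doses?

Standard two-source partitioning will do this with the data you already have. Trouble arises when native CO₂ stands in for organic matter decomposition, since microbes may respire glucose while still degrading organic matter to obtain nitrogen. That question calls for parallel ¹⁵N pool dilution. Your endpoint is the respired carbon itself, so no nitrogen assay is needed.

1. Convert each CO₂ reading to moles with n = xPV/(RT), where x is the CO₂ mole fraction, P is pressure, V is headspace volume, R is the gas constant and T is absolute temperature. Allow for gas removed during sampling and any appreciable dissolved CO₂.
2. Subtract the amount present at closure to obtain the total respired, nₜ − n₀.
3. Remove the starting air from the isotope value too. With A as atom% ¹³C, the respired gas has A = (nₜAₜ − n₀A₀)/(nₜ − n₀). Do this for both amended and water jars.
4. Calculate native CO₂ = total respired CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). Use the actual enrichment of the glucose you added, and check that every native fraction lies between zero and one. All respiration in the water jars counts as native.
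5. Multiply native moles by 12,011 mg carbon per mole and divide by dry soil mass in kilograms. Enter this value in your column.
6. For each dose, subtract the water control from the same plot. This difference is the carbon priming effect.
7. Average the differences across plots and show them against dose with confidence intervals. Present the first 4 hours as well as the full day, since the response may change with time.

A positive difference means glucose increased native carbon loss as CO₂, and a negative one means it reduced that loss. Either can be reported as it stands. Put the incubation period in the column heading, because a day's measurements do not establish long-term carbon storage.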